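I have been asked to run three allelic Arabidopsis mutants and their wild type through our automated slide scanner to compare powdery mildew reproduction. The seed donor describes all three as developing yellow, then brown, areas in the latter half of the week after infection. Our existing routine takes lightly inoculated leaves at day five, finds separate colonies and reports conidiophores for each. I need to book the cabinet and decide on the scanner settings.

The scanner can only record what has happened by harvest. Mildew feeds on living tissue, and these plants lose tissue late. With few spores, that response may come later still, so our routine could call all three alleles susceptible. Above all, I need more inoculum, a later harvest and counts per area.

1. I will inoculate all genotypes together at three weeks old with about 100 conidia/mm², checking deposition on agar-coated coverslips among the plants. Uninoculated plants will show whether lesions require infection.

2. I will harvest on day seven. These settings rest on a single mutant, so I will pilot them and, if necessary, move harvest to about three days after lesion onset.

3. I will take at least ten leaves per genotype, each from a different plant, photograph them to measure green, yellow and brown fractions, and stain them with trypan blue.

4. I will turn off colony finding, since colonies will merge, and image five random fields of about 0.16 mm² per leaf. The software must keep necrotic and empty fields, or it could discard the very effect I want. I will check its recognition of mature conidiophores by eye.

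5. For each plant, I will calculate conidiophores/mm² = total count ÷ (number of fields × field area). Plants are my replicates, and I will repeat the inoculation independently.

6. A parallel set will get about 1 conidium/mm², for hyphal lengths through day four and conidiophores per colony on day five.

Before calling any allele susceptible, I must see that its lesions developed well ahead of harvest. Normal early growth followed by poor sporulation would suggest late resistance, without proving that necrosis causes it. If I need to separate dose from timing, I will score 1, 20 and 100 conidia/mm² per area on days five and seven, comparing genotypes within each condition.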